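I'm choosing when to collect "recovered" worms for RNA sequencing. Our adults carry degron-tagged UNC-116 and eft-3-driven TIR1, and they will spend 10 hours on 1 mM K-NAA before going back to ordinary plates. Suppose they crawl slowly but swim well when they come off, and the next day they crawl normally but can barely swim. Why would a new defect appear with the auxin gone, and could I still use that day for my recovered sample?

That pattern is what this line does after such a pulse, and those worms should not be called recovered. Removing auxin does not restore destroyed protein. Kinesin-1 comes back slowly, and even under continuous auxin, swimming fails hours after the protein is lost.

Why swimming fails while crawling recovers is not settled. The motor may stay low for too long, or the pulse may trigger lasting damage. Ageing or leaky degradation could contribute, and this line swims slightly worse than wild type even without treatment. Choose your collection time as follows.

1. Run a 3-hour pulse beside the 10-hour one. Protein recovery is partial after 3 hours and weaker after 10, although the shorter pulse may end before any defect appears. Avoid 24 hours, after which little protein returns.

2. Include age-matched untreated worms of the same strain and pulsed TIR1-only worms.

3. Move the animals to auxin-free plates. Blot UNC-116 and score both behaviours at removal and 24 and 48 hours later, even if one looks normal at first.

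4. If the controls decline too, address ageing, leaky degradation or auxin toxicity before sequencing anything.

5. If only the pulsed degron worms worsen, map onsets under continuous auxin in adults of the same age. Cover 1–24 hours, staggering the starts so that all groups are assayed within about an hour. Do not use onset order to predict recovery.

6. Read each behaviour against the blot. A defect that returns to control levels is reversible even with incomplete protein recovery. One that persists after the protein returns suggests lasting damage. While the protein is low, you cannot call it irreversible.

Collect your recovered sample only when both behaviours match the controls, and report its protein level. If swimming is poor and UNC-116 is still low, label that sample partially depleted and try a shorter pulse or lower dose.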